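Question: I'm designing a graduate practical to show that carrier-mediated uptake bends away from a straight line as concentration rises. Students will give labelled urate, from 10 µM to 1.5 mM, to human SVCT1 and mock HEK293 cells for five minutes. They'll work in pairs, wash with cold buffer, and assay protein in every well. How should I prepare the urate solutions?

Best answer: Uneven seeding by beginners matters little, as you're measuring protein per well.

Your demonstration depends on its highest doses, and those dissolve readily only under conditions that sound harmful. Stacking up textbook reasons why activity ought to fall can exclude such conditions wrongly, because each reason is an assumption about that particular protein.

For urate the condition is pH 10. Deduct half for the dianion and something for unhappy cells, and you'd retreat to low doses at neutral pH, where students might see little curvature. SVCT1 actually retains roughly all its five-minute uptake at pH 10, though the evidence is limited and no one has explained it.

Before term, compare 10 µM urate in sodium-matched Krebs–Ringer at pH 7.4 and pH 10, the latter containing 20 mM CAPS. Look for similar mock-subtracted clearances, linear uptake and intact cells. If you get them, make every class solution at pH 10. Expect a bend reaching about half of Vmax at 1.5 mM, and have students write the pH beside their estimates.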